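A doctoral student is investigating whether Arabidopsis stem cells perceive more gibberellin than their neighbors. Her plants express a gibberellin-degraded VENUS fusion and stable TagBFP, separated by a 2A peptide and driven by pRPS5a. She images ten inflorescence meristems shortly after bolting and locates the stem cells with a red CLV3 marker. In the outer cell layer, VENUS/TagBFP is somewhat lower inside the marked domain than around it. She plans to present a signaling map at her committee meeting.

This reporter backbone gives a lower VENUS/TagBFP ratio at the meristem center even when it carries no degron, for reasons that remain unknown.

Question 1. What does she need before interpreting her images?

Answer. She needs an identically imaged, nondegradable line with matching promoter, fluorophores, linker and localization. Otherwise she may count the built-in dip as gibberellin signaling.

Question 2. How should she draw the map?

Answer. She aligns meristems by CLV3 and primordium position, divides each control's ratios by its peripheral median, and averages matched positions to obtain B(x). The bins must resolve the stem-cell domain. She converts each sensor ratio R to R′ = R/B(x) and plots C − R′, with one constant C above all ratios. This correction is unvalidated and assumes that both lines share a multiplicative bias, so she displays B(x) too.

Question 3. What would support her hypothesis?

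Answer. The sensor's mean uncorrected center/periphery ratio, divided by the control's, must be convincingly below one when plants from both lines are bootstrapped. Real signaling can coexist with the artifact, and a gibberellin FRET sensor would provide independent evidence.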